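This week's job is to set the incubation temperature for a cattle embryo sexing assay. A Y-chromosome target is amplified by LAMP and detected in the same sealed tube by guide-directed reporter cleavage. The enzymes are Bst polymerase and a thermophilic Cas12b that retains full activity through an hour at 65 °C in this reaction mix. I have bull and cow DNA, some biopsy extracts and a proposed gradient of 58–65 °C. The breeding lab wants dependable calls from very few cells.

My first question is whether normal LAMP heat costs me any nuclease activity. With a moderately tolerant enzyme such as SfaTnpB, a shared tube can amplify well yet give no signal. In that case I would search below the usual range, accepting less product to keep cleavage going.

This Cas12b stays fully active for an hour at the top of my gradient, in the actual mix. That conflict is absent, and dropping into the forties would only slow amplification. The proposed range stands.

I'll run complete reactions across 58–65 °C with about 1,000 copies of the male target, alongside cow DNA and no-template controls. After shortlisting by reporter signal above background, I'll test replicate dilutions down to the amount expected in a biopsy. I'll take the temperature that consistently calls the smallest input within a fixed time and leaves both controls negative, using signal strength to separate ties. Then I'll compare biopsy calls with PCR, including an autosomal control so that a failed extraction isn't scored as female.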